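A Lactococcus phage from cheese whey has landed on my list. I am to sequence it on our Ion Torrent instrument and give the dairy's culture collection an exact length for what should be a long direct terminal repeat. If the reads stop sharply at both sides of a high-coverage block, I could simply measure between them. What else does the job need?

In Bacillus phages with long terminal repeats, convincing Ion Torrent read-edge peaks can lie about 75 bp inside an end, shortening the calculated repeat. Whether that extends to Lactococcus phages is unsettled, so I will assume neither exact ends nor a fixed correction.

I need run-off Sanger reads from virion DNA, using outward-facing primers within the repeat, 150–250 bp from each candidate. Where the signal roughly halves and an untemplated A appears, the preceding base is the end. I will order both primers and give the collection the length those traces define.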